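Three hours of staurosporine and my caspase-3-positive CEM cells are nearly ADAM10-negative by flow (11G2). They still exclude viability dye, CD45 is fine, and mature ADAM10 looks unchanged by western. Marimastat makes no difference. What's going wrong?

My best bet is that ADAM10 is still there but 11G2 can no longer bind it. This clone almost stops staining apoptotic CEM cells even as ADAM10-dependent shedding rises, probably because exposed phosphatidylserine draws its epitope, on the disintegrin domain, too close to the membrane. So 11G2 alone can't compare surface abundance between live and apoptotic cells. The western and marimastat results argue against metalloprotease shedding, and normal CD45 argues against general surface loss, but masking still needs confirming.

The quickest test is to stain unfixed cells on ice with 11G2 and, separately, an antibody to a different extracellular epitope, identifying apoptotic cells with annexin V. If the second antibody still binds, that favours epitope masking. If both fall but signal returns after permeabilisation, check for internalisation by imaging, since detergent might also unmask epitopes. If 11G2 now works, suspect your caspase staining procedure, and stain the surface before fixing.

The other candidate is loss on vesicles, which marimastat wouldn't stop and a bulk western could miss if only a minority of cells are apoptotic. Blot equal numbers of sorted annexin-positive and negative cells, alongside vesicles pelleted from the medium.

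The second antibody could be masked too, so to establish abundance, use surface biotinylation of sorted cells followed by an ADAM10 blot, which doesn't depend on the native epitope. Include a cytosolic protein to check for leaky cells. Until then, report reduced 11G2 binding, with surface abundance undetermined.

In the same repeat, pretreat one sample with 20 to 50 µM zVAD-fmk for 30 minutes and try etoposide as a second trigger. Staurosporine inhibits many kinases, so these will show whether the effect really belongs to apoptosis.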